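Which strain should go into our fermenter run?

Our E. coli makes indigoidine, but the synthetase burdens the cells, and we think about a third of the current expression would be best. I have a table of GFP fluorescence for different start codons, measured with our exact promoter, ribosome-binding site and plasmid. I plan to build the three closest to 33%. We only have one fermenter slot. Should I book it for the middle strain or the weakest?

Randomize the synthetase's own start codon and screen before choosing a strain. GFP values can shift severalfold and change rank on another gene despite identical upstream DNA, probably partly because the coding sequence affects mRNA folding. All three picks could miss your target.

Order primers with N at all three start positions and compare about 100 colonies with the parent for pigment and biomass. In an even pool, that gives a 99% chance of a hit if three codons would do. Sequence, rebuild and retest the best, then give the confirmed winner your slot.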